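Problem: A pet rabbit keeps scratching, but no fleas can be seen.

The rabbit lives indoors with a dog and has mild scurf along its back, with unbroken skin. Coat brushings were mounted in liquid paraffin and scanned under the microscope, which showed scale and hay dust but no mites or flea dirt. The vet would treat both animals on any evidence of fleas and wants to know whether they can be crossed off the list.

Likely cause: One or two specks of flea dirt are easily overlooked in oil. On wet paper, their blood spreads into a halo much larger than the speck. In dogs, expect microscopy alone to miss roughly half of the positives that both methods together find, mostly light ones.

Remedy:

1. Collect fresh brushings, avoiding bloody crusts. Remove the hair and halve the debris while it is dry.
2. Scatter half on white blotting paper, add three drops of water and let it dry for ten minutes.
3. Mount the rest in liquid paraffin and scan the whole coverslip at ×40 total magnification for mites and dark red commas or rounded particles.
4. Tap the debris off the paper and look for reddish halos.
5. Accept one halo or one typical particle as positive. Report "not detected" only when both halves are negative.

If only the paper reacts, check for bleeding scratches, which can also cause stains. The size of the gain in rabbits is uncertain, so log both results to see what each adds.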